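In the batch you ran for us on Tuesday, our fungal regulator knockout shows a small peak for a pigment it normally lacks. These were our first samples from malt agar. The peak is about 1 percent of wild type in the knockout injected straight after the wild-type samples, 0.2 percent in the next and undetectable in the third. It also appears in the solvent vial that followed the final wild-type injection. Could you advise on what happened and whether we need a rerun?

This is almost certainly carryover from the wild-type injections. The peak fades with each successive injection and appears in the solvent vial, which contains no fungal material. Pigment made in response to malt agar should be roughly similar across the knockout replicates, whatever their place in the queue.

You don't need to repeat the cultures or the whole batch. If your conclusion is that the knockout loses nearly all of the pigment, Tuesday's data already support it, provided you note the carryover. If you want to report it as undetectable in every replicate, or need a clean figure, a short reinjection of the existing extracts is worthwhile. I would run it this way:

1. Flush the column with strong solvent and use a longer, stronger needle wash, then inject fresh blanks until the pigment is undetectable.
2. Inject an uninoculated malt agar extract if you have one, since the medium is new, followed by the three knockouts. Use fresh aliquots if possible, because a dirty needle can contaminate a vial.
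3. Run the wild types last, diluted about tenfold if their peak was near saturation, followed by two or three blanks.
4. Include a 1,000-fold dilution of wild type before the stronger samples. If its peak is clear, you can state that the knockout contains less than about 0.1 percent of the wild-type level.

I expect all three knockouts to be clean. If the peak persists in the blanks, running the gradient without an injection will help locate it: a peak there points to the column or flow path, while a clean trace points to the injector or blank vial. If it persists only in knockout extracts, check that its retention time and spectrum match the pigment, then extract fresh plates before considering trace production.

For future batches, ask for knockouts to be run first, or for blanks after every wild-type sample if the order is randomized.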